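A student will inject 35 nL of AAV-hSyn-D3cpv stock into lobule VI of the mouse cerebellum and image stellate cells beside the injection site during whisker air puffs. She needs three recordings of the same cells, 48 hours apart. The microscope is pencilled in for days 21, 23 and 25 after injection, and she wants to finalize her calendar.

Fix the last usable day first, then schedule backward.

**Which day is that?** These interneurons are bright by days 3–4, but degenerate around day 6, or day 12 with mannitol. Finish by day 5 or 10, respectively. Her booking would probably find them dead.

**What should she book?** Her latest start is 10 − 2 × 2 = day 6. Choose days 5, 7 and 9, giving 15% mannitol (30 mL/kg intraperitoneally) 15 minutes before the virus. Habituate before surgery.

**How firm is this?** Evidence is limited, so she should first pilot her batch, watching for beaded axons.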